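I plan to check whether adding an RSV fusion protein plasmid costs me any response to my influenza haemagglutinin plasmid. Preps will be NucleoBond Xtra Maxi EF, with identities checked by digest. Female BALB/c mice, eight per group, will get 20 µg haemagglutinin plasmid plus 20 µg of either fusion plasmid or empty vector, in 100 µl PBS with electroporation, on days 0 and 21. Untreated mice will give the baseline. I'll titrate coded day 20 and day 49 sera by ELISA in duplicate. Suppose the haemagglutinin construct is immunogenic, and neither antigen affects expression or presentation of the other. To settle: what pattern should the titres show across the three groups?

Let's start with what each mouse receives. Both vaccinated groups get 20 µg of haemagglutinin plasmid within 40 µg of total DNA, with the same volume and electroporation. We've assumed that neither antigen affects expression or presentation of the other, so both groups see the same haemagglutinin stimulus.

Could endotoxin carried over in the preps act as an adjuvant and inflate the titres? To distort our comparison, it would have to reach an active dose and differ appreciably between the fusion and empty vector preps. The EF kit typically leaves less than 0.1 endotoxin units per microgram, so we'd inject roughly a few units at most, or under a nanogram. Adjuvant doses in mice are usually in micrograms, and this trace should add little to the stimulation from DNA and electroporation. We can set it aside.

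So we draw one flat line and two overlapping rising ones. Untreated mice should stay at ELISA background at both bleeds. Both vaccinated groups should have anti-haemagglutinin titres above baseline on day 20 and substantially higher titres on day 49, after the boost. At each bleed, the fusion and empty vector groups should be similar, showing no detectable cost from adding the fusion plasmid.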